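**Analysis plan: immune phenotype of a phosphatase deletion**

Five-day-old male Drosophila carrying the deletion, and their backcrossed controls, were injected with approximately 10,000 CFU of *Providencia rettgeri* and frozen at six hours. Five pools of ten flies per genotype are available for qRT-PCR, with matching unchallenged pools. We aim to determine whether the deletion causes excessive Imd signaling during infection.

The conventional endpoint would be Diptericin, but at this dose and time it can remain at wild-type levels when a negative regulator is missing. Saturation is a possible, unproven explanation. Diptericin will therefore serve only to confirm induction.

Our primary endpoint will be *Attacin D* (*AttD*), which depends solely on Imd here and can rise further. We will subtract the *RpL32* Ct from each target Ct, compare these ΔCt values between genotypes, and report 2^(−ΔΔCt) relative to infected controls. Unchallenged pools will show basal differences. An *AttD* increase will count regardless of Diptericin.

*Defensin* will be secondary. With this bacterium it also receives Toll input, which can mask repressors of Relish-only transcription. Elevation of *AttD* alone will suggest such selectivity, whereas elevation of both will suggest general restraint. These dependencies shift with the stimulus, so other challenges will require testing in *Relish* and *spätzle* mutants.

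Because findings elsewhere are mixed, we will interpret a negative result only after verifying elevated *AttD* in infected *pirk* mutants. A positive result will require genetic rescue.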